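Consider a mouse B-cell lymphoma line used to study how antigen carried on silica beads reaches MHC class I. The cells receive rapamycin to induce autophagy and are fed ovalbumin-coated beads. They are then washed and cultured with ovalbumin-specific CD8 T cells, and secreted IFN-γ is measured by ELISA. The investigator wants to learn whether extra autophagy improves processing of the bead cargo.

Plan for IFN-γ to fall. Despite washing, rapamycin can depress responses even to minimal peptide, which needs no processing, while viability, uptake and surface MHC-I appear normal. Beads alone therefore cannot answer the question. The evidence is limited and comes from human lines, so pilot your mouse cells.

Titrate beads and peptide to similar, subsaturating responses, and test both with vehicle and every dose. For each experiment, calculate R = drug response / vehicle response, then D = ln R(beads) − ln R(peptide). Assuming suppression scales both equally, infer altered processing only when D differs from zero and bead uptake cannot explain it.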